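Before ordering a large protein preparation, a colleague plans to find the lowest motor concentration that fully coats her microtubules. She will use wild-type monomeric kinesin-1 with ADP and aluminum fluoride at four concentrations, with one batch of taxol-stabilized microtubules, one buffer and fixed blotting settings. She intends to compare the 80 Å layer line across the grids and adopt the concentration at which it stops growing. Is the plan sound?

Yes. The thing to ask of any such plan is whether the samples could differ in order, because the 80 Å line depends on how regularly the heads sit as well as on how many are bound. That matters when a mutant is compared with wild type. The N255K mutant, for example, gives a weaker line while appearing, by eye at least, about equally well coated.

Here, every grid carries the same wild-type motor with ADP and aluminum fluoride, which forms a well-ordered complex on the microtubule. The lattices also come from one batch and receive the same handling. With heads and lattices similarly ordered throughout, a change in the line is a useful guide to a change in occupancy. Summing aligned segments against separate controls would add work without being needed for this choice.

She can proceed in the usual way.

1. Image all four grids at the same magnification and dose, with similar defocus and ice thickness, so that imaging differences do not pass for binding differences.
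2. Pick straight, intact microtubules, and extract the same number of equally long segments for each concentration.
3. Rotate the segments to a common axis and average their power spectra within each set.
4. Measure the 80 Å intensity above the local background. Dividing by the 40 Å intensity, which comes largely from tubulin, helps to allow for differences in overall signal.
5. Plot that value against motor concentration and look for a plateau. If the curve is still climbing at the highest concentration, extend the series upward.

A faint line at the bottom of this titration can be read as sparse binding, and more motor is the right response. She should run the plan as written and adopt the lowest concentration on the plateau.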